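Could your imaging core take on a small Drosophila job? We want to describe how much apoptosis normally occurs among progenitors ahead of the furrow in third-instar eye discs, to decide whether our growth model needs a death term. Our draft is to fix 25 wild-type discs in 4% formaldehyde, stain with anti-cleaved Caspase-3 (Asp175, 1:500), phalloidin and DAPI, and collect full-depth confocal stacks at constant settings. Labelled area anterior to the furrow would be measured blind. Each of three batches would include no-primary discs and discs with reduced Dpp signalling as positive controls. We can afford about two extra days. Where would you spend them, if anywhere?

Twenty-five discs across three batches, imaged at full depth and measured blind, should describe the staining well. Basally extruded corpses will be captured, and the controls will expose a failed stain or secondary antibody background. More discs would add little.

But is all labelled area the same thing? This antibody was raised against mammalian caspase-3, and in flies it reports activity dependent on the initiator caspase Dronc, including epitopes beyond the effector caspases. Cells can have such activity and survive, while late corpses may lose the signal. A living cell, a dying cell and scattered fragments could all contribute area, in amounts unrelated to the number of cells lost.

Do the reduced-Dpp discs settle that? They show that strong, induced death is detectable. They cannot establish that sparse, faint labelling in wild-type tissue means death, or that normal death is efficiently detected. Since the decision is between very little loss and enough to matter, either error could change the model. An independent marker of DNA fragmentation would address both better than further antibody titration.

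Is everything ahead of the furrow a progenitor? The stacks also include peripodial cells, margins destined for head cuticle and possibly haemocytes containing debris. Phalloidin and DAPI should let us separate these in the optical sections, with no further staining. Even then, a snapshot gives prevalence, and rapid clearance can make appreciable loss look small.

I would spend the two days adding TUNEL to the planned batches, controls included, and scoring cells within the anterior eye epithelium proper, counting each cluster of fragments once. If the two labels largely agree, keep the antibody measure. If they diverge, base the estimate on TUNEL-positive cells with condensed nuclei and report antibody-only cells as an uncertain upper allowance. Omit the death term only if the resulting fraction, even assuming fast clearance, implies loss that is small beside the division rate; otherwise keep it in the model.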